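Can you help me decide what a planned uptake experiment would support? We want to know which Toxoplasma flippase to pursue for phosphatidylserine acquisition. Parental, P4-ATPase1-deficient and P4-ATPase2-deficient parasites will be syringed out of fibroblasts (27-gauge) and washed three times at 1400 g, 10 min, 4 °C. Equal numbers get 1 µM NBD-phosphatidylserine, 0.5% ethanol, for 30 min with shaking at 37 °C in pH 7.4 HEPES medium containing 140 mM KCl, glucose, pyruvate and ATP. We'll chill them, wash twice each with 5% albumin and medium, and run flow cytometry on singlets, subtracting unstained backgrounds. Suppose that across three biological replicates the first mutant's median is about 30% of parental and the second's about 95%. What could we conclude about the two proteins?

You could conclude that P4-ATPase1 is needed for most NBD-phosphatidylserine uptake by extracellular parasites, roughly 70% under these conditions, while P4-ATPase2 is largely dispensable for it. P4-ATPase1 is the one to pursue.

The albumin washes remove probe left in the outer leaflet, and chilling limits further transport, so the background-subtracted signal mainly reports internalised lipid per parasite.

With no viability dye in the protocol, I did consider whether handling damage could produce the difference. To pull a median down to 30%, around half or more of the first mutant's cells would have to be damaged and dim in each replicate. Yet permeabilisation exposes internal membranes to this lipid probe and tends to make cells brighter, so it would more likely mask an uptake defect than create one. The handling is also mild for tachyzoites. Syringe release and cold spins at 1400 g are routine, and the labelling lasts only 30 minutes in a potassium-rich medium with energy sources, which resembles the host cytosol. All three lines get the same treatment, and the second mutant comes through it with a parental signal. A minority of damaged cells would shift the medians only modestly.

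The 95% value is within ordinary replicate variation, whereas a reproducible fall to 30% is the large effect you would expect from losing the main phosphatidylserine flippase at the parasite surface.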